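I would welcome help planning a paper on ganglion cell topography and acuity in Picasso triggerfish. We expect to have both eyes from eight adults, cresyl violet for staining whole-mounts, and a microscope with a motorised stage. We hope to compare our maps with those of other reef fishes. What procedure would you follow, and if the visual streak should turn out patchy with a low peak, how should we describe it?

Make even staining across the streak your condition for using a retina. Vitreous can cling along the central meridian in this fish, and mounts with remnants can be too faint to count. Missing half the peak cells lowers acuity by about 30%, since it scales with the square root of density. Normal peripheral counts cannot exclude this.

1. Reserve spare retinas. Remove vitreous carefully, especially along the meridian.
2. One workable preparation is to fix overnight in 4% paraformaldehyde and bleach overnight at room temperature in 3% hydrogen peroxide in 0.1 mol/l phosphate-buffered saline. Mount ganglion side up, dry overnight in formalin vapour and stain in 0.1% cresyl violet.
3. Before counting, record remnants and compare staining along the meridian and at the expected peak with the periphery. Treat faint areas as missing data, and first try replacing such mounts with more thoroughly cleared ones.
4. Count about 200 sites, aiming for a coefficient of error below 0.1. Resample the peak at half the grid size, taking care with crowded cells.
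5. If staining is uneven or the streak looks broken, clear one retina especially thoroughly in a few fish and prepare its partner as usual. Stain them together and count blind on the same grid. Faint, low-count patches that match remnants and vanish with clearing point to vitreous.
6. Treat displaced amacrine cells alike across the maps you compare. A 0.76 correction alone lowers densities by about a quarter.

Should pale areas coincide with remnants, you could safely write that they were uncountable and that adhering vitreous was the most plausible reason. Writing that vitreous produced the patchy streak would go too far without the paired result, because sampling and cell identification are also contenders. Calling the patches anatomical would be premature too, although they may be real if they recur in clean, evenly stained mounts after finer sampling and careful identification.

Base the paper's maps and acuity only on retinas that stain evenly across both streak and peak.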